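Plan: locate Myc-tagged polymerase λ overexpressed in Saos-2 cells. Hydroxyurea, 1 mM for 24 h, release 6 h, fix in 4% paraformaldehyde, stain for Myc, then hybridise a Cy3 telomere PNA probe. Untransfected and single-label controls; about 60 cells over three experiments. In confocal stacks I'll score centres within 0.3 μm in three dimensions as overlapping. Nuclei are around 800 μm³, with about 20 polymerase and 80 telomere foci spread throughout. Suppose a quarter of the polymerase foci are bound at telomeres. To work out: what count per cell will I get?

A quarter of 20 polymerase foci gives five true associations per cell. The question is how many are gained or lost between the living nucleus and the scored image.

Chance proximity could add some. A sphere of radius 0.3 μm has a volume of about 0.113 μm³, so 80 telomeres provide about 9 μm³ of scoring space, or 1.1% of an 800 μm³ nucleus. The 15 unbound foci therefore contribute about 0.17 accidental overlaps per cell. Even if nucleoli and other excluded regions halved the available volume, this would rise only to about 0.34. Matching the true signal would require roughly thirtyfold crowding, which does not fit foci spread throughout the nucleus.

Signal could also be lost during processing. Paraformaldehyde should hold bound polymerase in place, but the heat and formamide used for PNA hybridisation can strip antibodies. The customary brief refixation after immunostaining limits this, and comparing Myc-only samples with and without mock hybridisation would reveal any loss. With about 20 polymerase and 80 telomere foci visible in the final stacks, any such loss is already reflected in the starting numbers.

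At imaging, a real pair could be missed if its measured centres lie more than 0.3 μm apart. Axial resolution is coarser than this, but the centres of bright spots can be located much more precisely than their widths. With fine z-steps and ordinary channel registration, errors of roughly 0.1 μm should leave most true pairs inside the threshold.

The expected count is about five overlaps per cell, or 5.2 including chance, against about 0.2 if none of the polymerase were associated with telomeres. That is roughly 26% of polymerase foci, or about 310 overlaps across 60 cells, and is clearly distinguishable from random coincidence.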